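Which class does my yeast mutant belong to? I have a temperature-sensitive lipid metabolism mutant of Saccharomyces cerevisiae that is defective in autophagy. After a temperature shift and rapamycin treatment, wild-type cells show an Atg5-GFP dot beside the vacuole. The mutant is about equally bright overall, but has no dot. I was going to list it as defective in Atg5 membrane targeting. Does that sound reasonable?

The detail that matters is that your only evidence about targeting is a missing dot. That dot requires many Atg5 molecules in one place. The same molecules bound to scattered small membranes could give a smooth glow, even if the bound amount had increased. You need to measure binding and Atg8 lipidation separately before choosing a class.

1. Grow both strains with and without rapamycin, copying the temperature shift, dose and timing from your microscopy. This matching is essential, because the blots must describe the state you imaged.
2. Lyse the cells gently in cold sucrose buffer without detergent. Remove debris with two 15-minute spins at 1,600 × g, and keep an aliquot as the total.
3. Centrifuge the remainder at 137,000 × g for 20 minutes.
4. Probe total, supernatant and pellet for Atg12–Atg5 and another early protein, such as Atg18. The total shows whether abundance or conjugation has changed. Use Dpm1 as a membrane marker and Pgk1 as a soluble marker.
5. For each induced pellet, divide the target signal by Dpm1. Then divide the mutant value by the wild-type value from that experiment.
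6. Separate Atg8 from Atg8–PE on a 13% gel containing 6 M urea, with an atg5Δ extract to show which band is lipidated. Harvest early, around 30 minutes, to limit the effect of turnover.

If the early proteins move out of the pellet and their totals are unchanged, you can list the mutant as impaired in recruitment or retention. If they remain or build up while Atg8–PE declines, the defect probably comes after binding and no later than lipidation. If neither declines, consider an assembly defect that leaves lipidation working.

Heat can aggregate proteins, and aggregates sediment, so test whether the pelleted Atg5 floats with membranes in a density gradient. Even then, identifying those membranes would take something like immunoelectron microscopy. Meanwhile, label the mutant "no detectable Atg5 puncta."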